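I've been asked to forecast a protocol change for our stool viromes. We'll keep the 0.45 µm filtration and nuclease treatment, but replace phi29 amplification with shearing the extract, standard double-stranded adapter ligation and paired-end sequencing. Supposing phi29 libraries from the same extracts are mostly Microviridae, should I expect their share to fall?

Swapping out a biased step achieves little when the substitute leans the same way, since the old answer simply comes back. That can happen with single-primer amplification run directly from tagged reverse transcription into PCR. Microviridae can stay just as dominant, possibly because their single strands are easily primed. Results differ by lab, and anyone taking that route should check.

For the share to persist, though, the replacement must capture single-stranded DNA well. Ours has no random-primed copying beforehand, and its ligation needs duplex ends, which Microviridae genomes lack. Such libraries are known to underrepresent them.

So the ordinary expectation holds. I'll forecast a sharp fall in Microviridae reads and a larger share for double-stranded phages, and proceed as planned.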